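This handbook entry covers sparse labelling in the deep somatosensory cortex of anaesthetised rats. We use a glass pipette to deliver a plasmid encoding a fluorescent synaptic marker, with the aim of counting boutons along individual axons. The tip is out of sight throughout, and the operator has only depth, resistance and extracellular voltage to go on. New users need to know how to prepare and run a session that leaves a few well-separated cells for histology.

Resistance reports contact with a cell, but cannot tell you whether that cell will express plasmid. Saline or ACSF can give excellent contacts and no labelling.

1. Fill with internal solution, because this choice can decide the whole outcome. Use 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Add 50–300 ng/µl plasmid and dye to show clogging, then filter.
2. Insert a 4–12 MΩ pipette at 150 mbar to keep it clear, and search at 15 mbar and 2 µm per second.
3. Halt at a progressive 8–10% resistance rise, since further pressing is unnecessary. Release pressure without suction.
4. Record for 1–2 minutes, then test silent contacts with 2–5 ms, 10–200 nA pulses. Only spikes confirm a neuron.
5. Apply 0.5–2 ms pulses at 50 Hz for one second, starting near −12 V, because high voltages can label neighbours.
6. Space sites at least 200 µm apart for identification, and perfuse after 4–7 days.

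Support comes from one laboratory's mouse work, so verify expression in two or three rats first.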